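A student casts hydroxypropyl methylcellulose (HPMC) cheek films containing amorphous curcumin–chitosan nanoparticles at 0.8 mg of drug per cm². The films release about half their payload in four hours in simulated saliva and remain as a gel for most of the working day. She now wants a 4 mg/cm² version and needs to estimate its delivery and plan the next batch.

A slowly disintegrating gel can release fewer milligrams when it carries more amorphous nanoparticles.

**1. Can she count on at least the present 0.4 mg/cm²?**

No. She should plan for a few percent release, which could mean less than half that mass. The particles probably dissolve faster than drug escapes, so it precipitates inside the gel. Square-root scaling misses this loss too. The evidence comes from one nanoparticle system, so she must check her own films.

**2. What should she measure first?**

She should run both loadings together, time complete disintegration, and plot release as percentage and mass per area. Early samples need minimal dilution and low calibration standards. Comparing dose per volume with measured solubility checks for a saturated medium. Assay and X-ray diffraction of spent films can reveal retained, crystallized drug.

**3. What should she change if released mass falls?**

She should try a faster-disintegrating matrix, such as hydroxypropyl starch, then recheck uniformity and storage crystallinity. Another plasticizer, or an additive that helps at low loading, is unlikely to restore release.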